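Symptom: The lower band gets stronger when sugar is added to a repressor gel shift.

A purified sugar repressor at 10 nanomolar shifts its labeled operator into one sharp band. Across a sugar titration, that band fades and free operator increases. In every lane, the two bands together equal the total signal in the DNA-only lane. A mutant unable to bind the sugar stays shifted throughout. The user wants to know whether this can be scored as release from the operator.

Yes, score it as release. Rising free probe misleads when protein has precipitated some DNA and the ligand prevents that precipitation, which leaves signal in the wells or missing from the untreated lane. Here, the two bands account for the full input at every dose, so there is no insoluble pool, and the gain comes from lost complex. Calculate fraction bound as complex divided by the sum of complex and free probe. Plot it against sugar concentration, and report the midpoint across replicates as the half-maximal release concentration under these conditions.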